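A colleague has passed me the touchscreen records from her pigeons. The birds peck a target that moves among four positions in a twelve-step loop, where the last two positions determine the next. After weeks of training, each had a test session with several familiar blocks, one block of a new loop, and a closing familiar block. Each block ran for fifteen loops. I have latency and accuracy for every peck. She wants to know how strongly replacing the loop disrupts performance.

Each latency partly reflects what the bird expects, and every pass through the new loop is a chance to revise that expectation. People start adapting within two or three passes and need about as many to settle back into the original. If pigeons do anything similar, subtracting the neighbouring blocks from the whole new block will understate disruption twice. Later, faster pecks will lower the transfer figure, and slow pecks just after the return will raise the baseline.

So my first job is to get each bird's median correct latency per loop and plot the group curve over the final three blocks. Before looking, I will fix the early window at pecks 3 to 26, skipping the two unpredictable opening targets. The late window will be the last 24 pecks.

The number she needs is initial cost, which is the early transfer median minus the median of the last two training loops. If the birds routinely start blocks unusually fast or slowly, I will use pecks 3 to 26 of the last training block as the baseline.

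Adaptation gets its own column. I will take early minus late transfer latency, then subtract the equivalent training difference, since pecking speed may drift anyway. Recovery gets another, as early minus late latency in the closing block. Should I need that block to correct for drift, I will leave out its first three loops.

I will give her the whole-block cost against a comparable baseline too, so she can see how much pooling loses. If the transfer curve is flat, that more precise figure is the better one. I won't rank birds without checking split-half reliability.

The timing comes from limited human gaze evidence, and only the plot can tell me whether it suits pigeons. Speeding up might just mean abandoning old expectations, and even the initial cost is not pure sequence knowledge. Distinguishing strategies would require recording where the birds expect each target.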